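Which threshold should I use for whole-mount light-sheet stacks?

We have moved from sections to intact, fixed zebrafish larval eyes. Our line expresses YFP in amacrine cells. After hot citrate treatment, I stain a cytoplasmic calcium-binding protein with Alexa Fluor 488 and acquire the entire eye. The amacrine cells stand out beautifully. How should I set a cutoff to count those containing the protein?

Best answer: Most people would threshold just above a wild-type blank, but that could count reporter alone as staining. YFP can survive hot citrate, and a light-sheet microscope collects it along with your dye. Those cells might contain no target at all.

Switch the antibody to far-red, segment cells on YFP, and set the cutoff using no-primary eyes from the same line. Experience differs among labs, so test your whole mounts unstained, before and after heating, at your acquisition settings. Green is usable only if it drops to the level of treated non-transgenic siblings.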